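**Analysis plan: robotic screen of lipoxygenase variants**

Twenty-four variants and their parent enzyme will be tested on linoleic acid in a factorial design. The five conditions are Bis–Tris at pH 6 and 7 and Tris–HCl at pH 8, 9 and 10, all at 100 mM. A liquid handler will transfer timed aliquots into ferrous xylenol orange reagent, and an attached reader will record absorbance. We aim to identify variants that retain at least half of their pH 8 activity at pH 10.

Each of the five conditions will have its own calibration. Excess acid in the reagent does not equalize the response, which can be about twice as high in pH 10 Tris as in pH 8 Tris. Under a common calibration, a variant retaining only a quarter of its activity could pass. Taking the ratio does not cancel this error, because its numerator and denominator come from different solutions.

1. **Reagent.** Each run will use freshly made 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water. Enzyme stocks will be free of phosphate, which binds iron.
2. **Standards.** The robot will prepare a blank and a cumene hydroperoxide series up to 90 µM for every condition, drawing on the reservoirs that supply the reactions and keeping buffer at 100 mM. Every condition will also have no-enzyme controls.
3. **Reading.** Wells will receive 30 µL of test solution and 150 µL of reagent, and will be read at 570 nm after 15 minutes at room temperature.
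4. **Conversion.** We will estimate five slopes from the linear regions, without pooling. Concentration will equal control-subtracted absorbance divided by the condition's slope. Samples above range will be diluted in their own buffer and assayed again.
5. **Product correction.** Cumene standards tend to understate linoleic hydroperoxide. We will run both compounds together in each condition and multiply concentrations by (cumene slope / product slope).
6. **Verification.** Evidence for the buffer effect is limited and concerns cumene hydroperoxide, so a known linoleic hydroperoxide sample must read correctly in all five conditions. Where the buffer is transparent, we will also measure it at 234 nm (ε = 25,000 M⁻¹ cm⁻¹), without presuming agreement away from pH 6.
7. **Endpoint.** Initial rates will be fitted to the converted concentrations. A variant will pass if its pH 10 rate divided by its pH 8 rate is at least 0.5. Agreement among replicates will count as evidence of precision only.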